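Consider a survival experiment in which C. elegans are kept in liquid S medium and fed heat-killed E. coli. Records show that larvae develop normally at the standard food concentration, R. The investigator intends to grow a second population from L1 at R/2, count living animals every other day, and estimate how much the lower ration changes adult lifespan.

Larvae yield adult lifespans only if their food meets a developmental threshold, T. Dilution by a factor d therefore requires d ≤ R/T. Normal growth at R proves only that R/T ≥ 1, whereas halving requires R/T ≥ 2. With live bacteria, this ratio can be in the tens. Limited evidence suggests that heating can push it below two, so that R/2 produces arrested dauers. Adults have already passed this requirement. Hence, rear at R, wash, and dilute in adulthood, unless a week-long pilot with the same batch shows nearly all larvae maturing at R/2.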